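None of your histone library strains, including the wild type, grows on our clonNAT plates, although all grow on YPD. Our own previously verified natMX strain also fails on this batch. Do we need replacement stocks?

No, you don't need replacements on this evidence. Your verified natMX strain fails too, which points to the plates, and growth on YPD shows that the stocks are alive.

The likeliest fault is too much clonNAT, so check the stock concentration and dilution. Pour fresh YPD with 100 µg/ml, adding the drug at about 55°C (1 ml of 100 mg/ml stock per litre). Keep a few plates from that batch drug free to reveal any problem with the base medium.

Streak your natMX control, a strain without the marker and a few library strains on both, and read after two to three days at 30°C. If your control fails only with the drug, make a fresh clonNAT stock. If it grows and the library strains don't, check that their listed genotypes include natMX before requesting replacements.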